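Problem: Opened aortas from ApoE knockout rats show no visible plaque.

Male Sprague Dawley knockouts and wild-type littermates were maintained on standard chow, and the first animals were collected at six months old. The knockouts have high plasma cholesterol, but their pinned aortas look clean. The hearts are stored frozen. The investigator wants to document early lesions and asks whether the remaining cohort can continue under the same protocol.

Assessment: The protocol can continue. Sudden early deaths are a concern when these knockouts eat a rich Paigen formula, with about 21% fat, 1.25% cholesterol and 0.5% cholic acid. This cohort eats chow, so that dietary overload is absent, and neither a survival pilot nor intensified monitoring is needed. A clean opened aorta is expected at this age, when lesions are mild and found at the root.

Action: Keep the feed and routine husbandry as they are. From each stored heart, take ten cryosections at roughly 180 µm intervals through the aortic valve and apply Oil Red O. Express each section as 100 × stained plaque area / root area, take the mean for the animal, and compare knockouts with their littermates.

Verification: Findings in this model are not uniform across laboratories. Confirm that the stored roots contain lesions before fixing the collection date for the remaining rats.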